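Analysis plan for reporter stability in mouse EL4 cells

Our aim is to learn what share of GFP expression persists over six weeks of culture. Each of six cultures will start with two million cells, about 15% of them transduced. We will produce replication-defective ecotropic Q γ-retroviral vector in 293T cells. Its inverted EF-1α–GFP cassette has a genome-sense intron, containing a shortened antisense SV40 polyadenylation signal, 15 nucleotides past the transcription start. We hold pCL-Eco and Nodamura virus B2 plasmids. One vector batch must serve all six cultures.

The batch will be made without B2, because starting all six cultures depends on adequate yield. Although B2 helps inverted cassettes that lack the intron, adding it reduces the titer of this intron-bearing EF-1α Q vector in 293T cells. Of the two aids used singly, the intron gives more vector. The reason they combine badly is unsettled, but the choice does not depend on it.

1. Production. We will transfect two 9.5 cm² wells by calcium phosphate, each with 2 μg of transfer plasmid and 2 μg of pCL-Eco packaging plasmid, and pool about 4 mL of supernatant. The cultures need about 6 × 2,000,000 × 0.15, or 1.8 million, transducing units. At an expected yield of around a million units per mL, this will use about half the batch.

2. Batch acceptance. Producer fluorescence will not be a criterion, because the intron silences GFP in the producer cells. Acceptance will rest on functional titer.

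3. Titration. We will expose counted EL4 cells to serial dilutions and analyze wells that are under 25% positive. Units per mL will equal the positive fraction multiplied by cells seeded, divided by mL of supernatant added.

4. Dosing. Each culture will receive 300,000 units, so its dose in mL will be 300,000 divided by the measured titer. Any shortfall will be met by making a larger batch from the same two plasmids.

5. Follow-up. We will measure the GFP-positive fraction by flow cytometry on day four and weekly afterward, setting gates on untransduced cells.

6. Outcome. Persistence will be each culture's week-six fraction divided by its day-four fraction. We will report the mean and range of the six ratios.

The experiment will begin as soon as a B2-free batch holds at least 1.8 million units after titration.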